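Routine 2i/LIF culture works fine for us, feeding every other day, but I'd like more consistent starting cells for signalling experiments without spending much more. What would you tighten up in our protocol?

I'd fix the time between the last feed and the experiment first. Alternate-day feeding can maintain cells well while letting signalling drift as the medium is spent and FGF4 accumulates, so you only need to tighten up the final passage.

1. Feed experimental cultures daily for the last two days, with the final feed at a set time, say four hours before starting, so the response to fresh medium has settled. Avoid an overnight gap, since in mouse ES cells CHIR99021 can bring phospho-ERK back from about eight hours despite the MEK inhibitor. This varies between labs, so blot yours once at 4, 8 and 24 hours after feeding.

2. Count cells at every split. Start around 15,000 per cm² from a single-cell suspension and use them at 48 hours, before colonies get large.

3. Freeze inhibitors in single-use aliquots and make only a week's complete medium at once. Warm just what you need that day.

4. Work within about ten passages of a mycoplasma-tested bank, allow two passages after thawing, and keep the same B27 and LIF lots throughout a series.

5. Standardise any washout, for example with two quick washes in warm, equilibrated medium. Removing the MEK inhibitor activates ERK within minutes, so include a washout-only control and a mock wash with 2i.

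To see whether it has helped, compare phospho-ERK at baseline and after stimulation across three passages, lysing directly in the well. If it still varies, freeze a large batch and start each experiment from a fresh vial on an identical schedule.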